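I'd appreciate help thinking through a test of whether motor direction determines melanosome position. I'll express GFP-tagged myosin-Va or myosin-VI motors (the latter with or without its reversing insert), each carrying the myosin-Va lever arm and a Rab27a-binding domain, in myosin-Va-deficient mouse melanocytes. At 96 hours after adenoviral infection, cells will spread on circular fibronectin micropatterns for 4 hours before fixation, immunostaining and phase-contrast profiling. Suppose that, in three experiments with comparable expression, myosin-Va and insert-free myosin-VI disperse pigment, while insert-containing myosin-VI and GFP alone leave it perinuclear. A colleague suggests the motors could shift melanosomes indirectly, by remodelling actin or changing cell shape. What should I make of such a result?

Your most informative comparison is between the two myosin-VI constructs. They share a motor core, lever arm and cargo attachment, but the insert-free version moves toward actin barbed ends, like myosin-Va, while the other moves toward pointed ends.

Your colleague's mechanisms are possible, since myosins can pull on and rearrange filaments. To explain this result, though, a shape change would have to move pigment across much of the cell radius, and the micropatterns fix the footprint. Remodelling would have to occur with two quite different barbed-end motors, yet fail with the closely matched reversed one at comparable expression. That is much less economical than transport, and would itself probably depend on direction. Comparing outlines and phalloidin staining would reveal any gross change.

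The insert-containing construct could also be inactive or poorly targeted. Its shared Rab27a-binding domain makes mistargeting unlikely, and you can check for GFP on melanosomes in the same cells. Filament gliding would confirm activity.

I would take the result as good evidence that barbed-end-directed motor activity disperses melanosomes, and that simply linking them to actin is insufficient. Transport along actin is the likeliest explanation, although fixed images cannot show how far individual melanosomes travel or whether their tracks also move.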